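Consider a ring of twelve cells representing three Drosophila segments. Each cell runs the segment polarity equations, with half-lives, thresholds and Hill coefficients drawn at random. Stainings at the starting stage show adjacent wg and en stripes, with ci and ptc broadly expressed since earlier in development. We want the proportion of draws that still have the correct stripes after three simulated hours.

The earlier expression of ci and ptc means that the repressor CN is already present. Started from zero, CN needs time to reach its repression threshold. Until then, WG can activate en in the wrong cells, and feedback preserves the error, potentially cutting successes severalfold. An established background instead has production roughly balancing loss. Therefore, for x = (ci, CI, CN, ptc, PTC), solve dx/dt = 0 with EN = HH = 0 using a root finder. Because the root depends on the parameters, recompute it for every draw. Assign it outside the en stripes, leaving zeros inside them.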